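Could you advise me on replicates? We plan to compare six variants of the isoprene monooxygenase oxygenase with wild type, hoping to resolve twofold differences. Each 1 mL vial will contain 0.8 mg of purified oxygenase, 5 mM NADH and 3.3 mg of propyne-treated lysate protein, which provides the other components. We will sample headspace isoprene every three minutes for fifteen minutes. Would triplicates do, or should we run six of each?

Before counting vials, look at the proportions inside them. You are adding a lot of one protein that works only with helpers drawn from a fixed pool. Once such a pool is oversubscribed, activity stops following the amount added. Cells engineered to make extra cystine transporter, for instance, import less than their protein level predicts, probably because it competes with other transporters for an escort to the cell surface.

Your pool is the lysate's reductase, ferredoxin and coupling protein, and in this system the total rate can actually fall, probably because spare oxygenase holds partners in incomplete complexes. You would be using about 0.24 mg per mg of lysate protein, where rescue can already fail. Good variants could look dead, and replication would only repeat the error.

Spend your first vials on a titration centred on 0.1 mg per mg. That ratio is only a starting point, so try 0.08, 0.17, 0.33 and 0.66 mg of each protein with one lysate batch. Subtract the rate of treated lysate alone, and calculate activity per milligram only where the rate rises in proportion to dose. Then repeat a dose within that range, and let its scatter decide between three replicates and six.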